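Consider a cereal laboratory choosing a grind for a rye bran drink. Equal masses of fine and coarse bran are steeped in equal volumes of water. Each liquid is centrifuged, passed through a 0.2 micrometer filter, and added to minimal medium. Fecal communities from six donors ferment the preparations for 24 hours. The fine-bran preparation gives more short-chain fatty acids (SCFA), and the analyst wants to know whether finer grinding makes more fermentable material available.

Compare the two preparations within donors, and read a consistent difference as a difference in the fermentable material extracted.

That reading needs more care when the bran itself sits in the culture. Particles that feed nothing can modestly raise SCFA production, with finer ones raising it more, even after 24 hours in 5% glucose. They may offer attachment sites or separate niches, although the mechanism is unproven. Laboratories report mixed results, so anyone culturing solids should check with inert beads of several sizes and masses in medium containing fermentable carbon.

Here, both liquids were filtered before they met the microbes. No culture received bran particles, so grinding could act only through what passed into the liquid. Bead controls would have nothing to mimic, and the ordinary analysis applies.

1. Confirm that steeping time, temperature and the volume of extract added were the same for both grinds. Do not adjust the extracts to equal carbohydrate content, because that would remove the difference of interest.
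2. Sum acetate, propionate and butyrate for each tube, and average any replicate tubes for each donor and preparation.
3. Subtract each donor's extract-free control to obtain net production. Also subtract any acids that each extract supplied at the start.
4. Calculate the fine-minus-coarse difference in net SCFA for each donor, and plot the six values to see whether one donor dominates.
5. Report the mean difference with its 95% confidence interval. For six donors, this is the mean ± 2.57 × s / √6, where s is the standard deviation of the differences.
6. Measure dissolved carbohydrate in both extracts as supporting evidence.

If the interval lies above zero, conclude that finer grinding released more fermentable material, or more readily fermented material, under these steeping conditions.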